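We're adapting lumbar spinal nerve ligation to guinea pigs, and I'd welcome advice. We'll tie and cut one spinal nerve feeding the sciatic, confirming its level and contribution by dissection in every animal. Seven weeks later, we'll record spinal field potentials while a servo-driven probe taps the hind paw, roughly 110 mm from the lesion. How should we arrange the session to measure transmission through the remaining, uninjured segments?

The obvious worry in a new species is tying the wrong segment, but your dissections will catch that. I'm more concerned that an operation done seven weeks earlier is your only evidence of disconnection. Neurons that outlive an injury to their peripheral axons can send out replacements, and a measurement downstream adds their signals to all the others. If that happens here, your field potential will include the injured segment, and you'll overestimate transmission through the rest.

It does happen in rats, where a tied and cut L5 nerve can find its way around the suture, conduct from the sciatic by two weeks and supply the paw by three to four. I can't promise the same in guinea pigs. However, the rat's upper growth rate of 4 mm/day would cover your distance in about 28 days, well inside your interval.

Settle it in a few pilot animals at seven weeks. Search around the ligature under a microscope, especially ventrally, for translucent or whitish new nerve. Then record from centrally cut filaments across most of that segment's dorsal root while stimulating the sciatic nerve and tapping the paw. Evoked spikes would show that the route has reopened.

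If it has, take baseline field potentials in each main session, divide the stump and all regrowth at the original site, and repeat them. Keep both records, as losing the stump's spontaneous discharge may change the cord's excitability. Close the session by verifying that sciatic stimulation no longer drives that root.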